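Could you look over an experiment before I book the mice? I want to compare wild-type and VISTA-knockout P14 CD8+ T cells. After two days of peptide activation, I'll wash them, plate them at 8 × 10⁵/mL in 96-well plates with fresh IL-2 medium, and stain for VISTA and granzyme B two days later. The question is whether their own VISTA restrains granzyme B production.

Please raise the plating density to 3 × 10⁶ live cells/mL. At your proposed concentration, the wild-type cells will lose surface VISTA within a day and could stain just like the knockouts. Dense cultures hold on to it for three days at least, which covers your assay.

Plate both genotypes identically. I'd start at 6 × 10⁵ cells in 200 µL, treating that volume as adjustable. Inspect medium color and viability daily, and use partial changes if they need food.

Save each culture's supernatant before washing and return some to its wells. It's possible that density acts by conditioning the medium or depleting its oxygen, so this is a precaution whose benefit is unproven. Restain the day after the wash and after any feed.

Add a flow check right before the comparison begins, gating on live cells and using the knockouts to define background. Should the wild type be negative, sort out the stain, activation or prior splitting first. Keep your endpoint VISTA stain too, and draw your granzyme B conclusion from runs in which the wild type stayed positive.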